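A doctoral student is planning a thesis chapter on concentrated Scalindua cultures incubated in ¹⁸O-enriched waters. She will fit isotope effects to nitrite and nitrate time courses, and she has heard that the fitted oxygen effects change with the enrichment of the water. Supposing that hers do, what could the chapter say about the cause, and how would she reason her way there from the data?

Most people would first raise the model's exchange rate, watch a trend flatten, and write that exchange explains the drift. That claims too much, as the nitrite balance shows.

Nitrite δ¹⁸O changes approximately as

dδ/dt = reaction terms + k(δeq − δ),

where k is the exchange rate and δeq is the value at equilibrium with the water. An error Δk leaves a mismatch of Δk(δeq − δ), which grows with the label. The fit can absorb it by adjusting isotope effects in the reaction terms. True effects are independent of the label, so comparing waters can expose the problem, though other errors could give a similar pattern.

1. Split each biomass batch across four graded waters, in triplicate, and fit every bottle separately with an exchange term.
2. Plot the oxygen effects, any nitrogen effects and the nitrate term E against water δ¹⁸O, where E = ⅔ × oxidation effect + ⅓ × water-incorporation effect. Over about 120‰, expect oxidation to become roughly 8‰ more negative and reduction roughly 5‰ more positive. E inherits the oxidation drift.
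3. Compare the elements. Drift confined to oxygen suggests a label-dependent model or calibration error without distinguishing them. Nitrogen drift as well suggests run differences or parameter trade-offs, but leaves a label-dependent error possible.
4. Refit with one biological exchange rate for all waters, trying 0.108, 0.120, 0.132, 0.150 and 0.180 per hour. In these cultures, 0.150 removes the reduction trend, leaving about 3‰ of scatter, while the oxidation trend persists. This tests sensitivity and does not measure exchange.

The chapter can then say that the reduction effect probably absorbs underestimated exchange. It should say that the cause of the oxidation drift is unknown, with a missing exchange route and label-dependent calibration error as possibilities, and run differences as a possible contributor. She should tabulate the estimates by water and carry their range as uncertainty.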